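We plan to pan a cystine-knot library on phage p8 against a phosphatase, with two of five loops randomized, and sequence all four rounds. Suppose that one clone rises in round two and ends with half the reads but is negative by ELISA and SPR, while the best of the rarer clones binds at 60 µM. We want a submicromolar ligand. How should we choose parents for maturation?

Even your best hit would be barely measurable, so the line between positive and negative would run through a group of weak candidates. Anything just under such a line looks the same as something inert. A weakened bacterial CRISPR defence, for instance, can give no protection in a phage plaque test yet still reject plasmids, probably because repeated infection cycles mask partial defence.

Your panning rewards many weak contacts at once, round after round, so it can probably enrich binding that ELISA and SPR both miss. Requiring a positive assay could cost you a real binder, written off as a fast grower.

That dominant clone can even be the best parent, though nobody knows how often. Advance it provisionally beside the 60 µM hit, and test whether that confirmed peptide competes with its phage. Replace each non-cysteine position individually with an NNK codon, pool the variants, pan for two rounds and sequence, looking for conserved positions and preferences in the three untouched loops. Drop the clone if recovery and preferences are the same without target. Otherwise, fully randomize those loops in separate libraries, keeping the original two fixed. Stay on p8, since monovalent display can lose weak binders. Only then transfer about ten improved clones to p3, and continue with those above twice ELISA background.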